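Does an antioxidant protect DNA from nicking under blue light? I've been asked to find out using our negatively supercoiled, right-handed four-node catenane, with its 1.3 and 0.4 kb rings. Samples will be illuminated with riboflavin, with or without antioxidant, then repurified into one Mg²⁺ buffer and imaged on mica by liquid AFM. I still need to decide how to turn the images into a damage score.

The antioxidant could affect binding to mica, but repurification removes it before deposition.

Any score will use the outline of an immobilised molecule as a proxy for stored strain. Immobilisation can hide that strain, and releasing it may allow a different fold that it had been preventing. Damage need not make things look looser.

My intact catenanes will lose most of their plectonemic crossings on landing. Their negative supercoiling probably still blocks the positive loop favoured by right-handed linking, and a nick in the large ring would lift that block. If I scored open molecules as damaged, a protective compound would appear harmful.

These catenanes look more clustered when nicked than when supercoiled on Mg²⁺-treated mica, so my provisional damage score will be the clustered fraction. I'll calibrate it with gel-verified intact and enzymatically nicked stocks, mixed to give 0, 25, 50, 75 and 100% nicked. An unlinked plasmid in both states will tell me whether plectonemes really are scarce in our buffer. The denominator must include open, clustered, taut, bow-tie and unclassified molecules, whether traceable or not. Protection should appear as a smaller rise in clustering over the dark control, and I will check that against a gel of the same samples.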